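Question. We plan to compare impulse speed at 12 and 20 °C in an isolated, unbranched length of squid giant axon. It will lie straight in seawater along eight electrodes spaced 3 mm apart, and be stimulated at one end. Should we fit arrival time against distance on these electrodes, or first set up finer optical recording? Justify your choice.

Model answer. Two conditions are being ranked on a derived quantity, which can mislead if another difference feeds into it. In super-resolution microscopy, for example, a protein can seem better colocalised merely by becoming more abundant, probably because its signal is less noisy.

For cortical waves, that other difference is complexity. Coarse grids make irregular waves look planar and fast, and can reverse a ranking, probably by averaging timing gradients with different orientations.

That requires travel in several directions between contacts. A straight, unbranched axon offers one path, of known length, at either temperature. Use the electrodes, fit arrival time against distance, and compare the reciprocals of the two slopes.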